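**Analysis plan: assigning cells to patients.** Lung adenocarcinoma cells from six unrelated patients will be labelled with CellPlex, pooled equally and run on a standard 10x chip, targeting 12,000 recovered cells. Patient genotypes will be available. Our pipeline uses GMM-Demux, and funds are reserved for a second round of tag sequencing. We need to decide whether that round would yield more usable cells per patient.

The reserve will be held until we have examined how calls respond to depth. In this material, reads beyond an optimum lead GMM-Demux to classify ever more single cells as doublets, so a second round can shrink the usable dataset.

Keeping the cell barcodes fixed, we will run GMM-Demux and CellBouncer's demux_tags on 1%, 10%, 50% and 100% of tag reads. Doublet fractions will be plotted alongside the genotype-derived fraction. A curve that continues upward past that reference while the other flattens will count as overcalling. Background might be crossing the threshold for a second tag, but our response would be the same under another mechanism, since subsampling leaves droplet contents untouched.

We will adopt demux_tags once we have confirmed that it detects genotype-defined doublets without leaving excess cells unassigned. The fallback is deMULTIplex2, subject to the same checks. We exclude hashSolo, which can miss most true doublets, and default hashedDrops, which can leave most singlets unassigned in noisy data.

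Noisy libraries sometimes gain from additional reads, so the reserve will be released only if correct assignments are still increasing at full depth.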